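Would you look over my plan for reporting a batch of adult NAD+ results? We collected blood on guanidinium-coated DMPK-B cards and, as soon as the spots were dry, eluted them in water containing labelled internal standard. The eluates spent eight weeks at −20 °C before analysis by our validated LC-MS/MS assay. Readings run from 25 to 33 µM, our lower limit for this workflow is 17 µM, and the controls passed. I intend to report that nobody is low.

Your interpretation is sound. Frozen water eluates become misleading when they come from untreated or detergent-coated cards. In those extracts, NAD+ can grow to roughly twice its original concentration, sometimes more, probably because blood enzymes remain active. This can outweigh the earlier loss on the card and conceal a deficiency, unless acetonitrile is added to 67% before storage.

Your blood went onto guanidinium-coated cards. That coating denatures proteins, and water eluates from these cards hold approximately steady at −20 °C over a period like yours. You also extracted promptly, leaving little time for losses on the paper. You can go ahead with ordinary reporting.

1. Review the chromatograms for correct retention times, clean integration and consistent internal standard response.
2. Confirm that the blanks and calibrators met your usual acceptance criteria, as the controls did.
3. Divide each NAD+ peak area by its internal standard area, and convert that ratio to a concentration with the calibration curve. Apply your normal blood volume and dilution factors if the curve does not already include them.
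4. Check that every sample lies within the calibrated range.
5. Compare each value with the 17 µM limit, allowing for the assay's normal uncertainty. Your lowest result, 25 µM, is nearly 50% above that limit, so it is not a borderline call.
6. Record the card type, extraction date, freezer temperature and analysis date with the batch, and release the results as showing no low NAD+ values.

Use the concentrations as measured, without any adjustment for freezer time. Nothing you describe calls for collecting again or re-extracting spare spots, and you can keep the same cards and procedure for the next batch.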